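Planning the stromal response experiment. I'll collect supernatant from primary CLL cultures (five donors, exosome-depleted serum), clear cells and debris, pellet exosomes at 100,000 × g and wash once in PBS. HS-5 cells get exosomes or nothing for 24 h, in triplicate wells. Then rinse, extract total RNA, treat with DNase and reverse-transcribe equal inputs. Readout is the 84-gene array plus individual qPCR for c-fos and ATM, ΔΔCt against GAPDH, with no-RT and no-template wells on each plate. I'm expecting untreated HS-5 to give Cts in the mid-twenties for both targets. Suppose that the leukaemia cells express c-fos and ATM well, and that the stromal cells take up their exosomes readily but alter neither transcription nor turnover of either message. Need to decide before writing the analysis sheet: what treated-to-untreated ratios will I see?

With stromal transcription and turnover unchanged, any real excess of c-fos or ATM message must arrive with the exosomes. Such RNA would survive DNase, amplify with the same human primers and leave the no-RT and no-template wells clean, so it could pass for induction. The question is how much reaches the tube.

Good expression in CLL cells does not imply much export. Nearly all their mRNA stays in the cells and is removed during clearing. Exosomes hold little RNA, mostly small species and fragments, and any particular mRNA occurs in only a tiny fraction of vesicles. Pelleting and washing lose some, and rinsing removes most vesicles that have not bound or entered. Much internalised cargo then goes to lysosomes, while any intact c-fos message reaching the cytosol is short-lived. Fragments count only if they span the amplicon and are reverse-transcribed.

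The survivors join a substantial endogenous pool, since Cts in the mid-twenties indicate well-established expression. As a rough estimate, a well of HS-5 yields a few micrograms of RNA, whereas a typical exosome dose carries nanograms to tens of nanograms. Even with complete delivery, that is around 1% or less. Doubling either signal would require the target to be about a hundred times more concentrated in exosomal RNA than in stromal RNA, and more once losses are counted. That is unlikely here, although carry-in could matter for array genes that are nearly silent in HS-5. Imported GAPDH is similarly too scarce to shift the denominator.

The expected treated-to-untreated ratios are therefore about 1 for both c-fos and ATM, with ΔΔCt near zero and ordinary scatter of roughly 0.8 to 1.3. The analysis sheet should take no change as the prediction for both targets, without a correction for exosomal message.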